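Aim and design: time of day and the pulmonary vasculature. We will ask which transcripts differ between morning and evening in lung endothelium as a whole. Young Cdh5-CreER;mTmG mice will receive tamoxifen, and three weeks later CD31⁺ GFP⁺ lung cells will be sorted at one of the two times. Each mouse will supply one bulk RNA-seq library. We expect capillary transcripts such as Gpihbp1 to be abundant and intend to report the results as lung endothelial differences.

The standard sort and analysis fit this aim. Attribution becomes a problem when a lung sort made with Aplnr-CreER is read as pure general capillary cells, because that driver also labels some arterial and venous endothelium. Here the driver is pan-endothelial and the question concerns the whole endothelium. Arterial, venous and capillary cells are all intended members of the sample.

We will gate live, single CD31⁺ GFP⁺ cells with the same settings at both times. Morning and evening samples will be distributed evenly across library batches. Reads will be aligned and counted by gene, genes with very low counts will be removed, and libraries will be normalized for depth and composition.

Counts will be fitted with a negative binomial model containing collection time and batch, with the mouse as the unit of replication. For each gene we will estimate the evening-to-morning log fold change and adjust its P value by the Benjamini–Hochberg procedure.

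Genes passing a 5% false discovery rate will be reported as time-of-day differences in lung endothelium.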